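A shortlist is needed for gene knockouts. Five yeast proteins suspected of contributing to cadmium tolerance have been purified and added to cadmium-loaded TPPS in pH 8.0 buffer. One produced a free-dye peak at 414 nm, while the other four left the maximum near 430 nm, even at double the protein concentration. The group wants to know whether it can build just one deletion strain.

**Likely problem.** These scans cannot eliminate the other four genes. A protein may take cadmium from TPPS and then bind the emptied dye, pushing its absorbance to longer wavelengths. Only 18 nm separates free dye from the 432 nm complex, so successful competition can look like no reaction. Doubling the protein supplies more dye-binding sites and probably makes matters worse.

**Remedy.** Retest with SDS to suppress the dye–protein interaction. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, let the 432 nm band develop, and add SDS to 0.1%. Introduce each candidate at about 0.05 mg/mL. Compared with reagent alone, a binder should raise the 414 nm absorbance and lower that at 432 nm.

**Verification.** Add EDTA to any cuvette that remains negative. If 414 nm still fails to emerge with the protein present, the negative cannot be interpreted.

**Decision.** Draw up the shortlist from the repeated scans. Since SDS may disrupt some proteins, check important exclusions by calorimetry without dye or detergent.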